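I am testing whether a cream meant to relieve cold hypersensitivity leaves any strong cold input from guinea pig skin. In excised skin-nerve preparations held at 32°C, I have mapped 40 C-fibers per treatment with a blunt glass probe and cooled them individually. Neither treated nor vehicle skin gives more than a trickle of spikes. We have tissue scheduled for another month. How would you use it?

Use it to find fibers by cold. Forty probed units can overlook a class as frequent as 3/40, about 8%, even if it responds to touch. The cream's main effect could lie there.

In both groups, warm the bath to 33–35°C and glide ice just above the corium without contact. Isolate briskly firing units, let them rewarm, and cool them to about 7°C over a minute. Screen at least 100 filaments per treatment, counting negatives, and compare incidence and firing strength. Because ice favors strong responders, estimate prevalence only from probed units, tested from that same baseline.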